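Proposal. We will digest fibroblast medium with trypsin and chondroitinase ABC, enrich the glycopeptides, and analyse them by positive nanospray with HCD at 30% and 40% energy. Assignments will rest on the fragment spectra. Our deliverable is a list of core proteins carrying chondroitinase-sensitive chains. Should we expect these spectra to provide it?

Review. The evidence will come from molecules after energetic breakup, which can erase loosely held groups. That matters when those groups are being counted. HCD removes sulfate extensively, so sulfate totals have to come from the precursor, which gentle spray appears largely to spare, probably by imparting less energy.

Sulfates will be lost here too, but the deliverable is a list of proteins, and shedding sulfate cannot change an amino acid sequence. Expect usable identifications and proceed as written. Run the normal search, with the whole glycan defined as a neutral loss. Require at least three b/y ions, the bare peptide or a linker ladder, and the disaccharide ion at m/z 362.11.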